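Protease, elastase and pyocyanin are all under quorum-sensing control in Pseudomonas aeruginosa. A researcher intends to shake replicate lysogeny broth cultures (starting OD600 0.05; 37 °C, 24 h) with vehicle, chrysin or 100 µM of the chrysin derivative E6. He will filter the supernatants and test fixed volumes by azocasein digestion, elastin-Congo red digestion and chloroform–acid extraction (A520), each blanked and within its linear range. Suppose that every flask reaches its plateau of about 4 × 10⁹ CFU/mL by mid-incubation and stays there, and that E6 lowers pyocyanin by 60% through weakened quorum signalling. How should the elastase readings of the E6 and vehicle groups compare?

The first thing I would consider is whether E6 simply leaves fewer cells to secrete enzyme, since you are testing fixed volumes of supernatant. That would need a substantial loss of biomass or of time spent at high density. Here every flask reaches about 4 × 10⁹ CFU/mL by mid-incubation and stays there, so all have roughly twelve hours or more at the same density. A small early delay is unlikely to matter much by 24 h.

The other question is whether elastase has to follow pyocyanin. Pyocyanin depends heavily on the Rhl and PQS systems, whereas lasB is driven mainly by LasR with help from RhlR. E6 could therefore spare elastase if it acted very selectively on the pyocyanin branch. These circuits are closely linked, however, and nothing here indicates such selectivity, so this makes the size of the fall less certain than its direction.

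I would expect the E6 supernatants to release less Congo red and give lower blank-corrected readings, at about 495 nm, than the vehicle supernatants. The likeliest explanation is less elastase production per cell through weakened quorum signalling. The reduction need not be 60%, and normalising to CFU should barely change it.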